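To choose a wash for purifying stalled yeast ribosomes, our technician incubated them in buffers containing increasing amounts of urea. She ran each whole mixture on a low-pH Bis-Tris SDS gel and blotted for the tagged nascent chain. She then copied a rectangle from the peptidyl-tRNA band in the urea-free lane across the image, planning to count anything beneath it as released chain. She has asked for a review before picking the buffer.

Peptidyl-tRNA does not necessarily keep one position on these gels, because earlier incubation in moderate urea can speed its migration even in SDS. Her copied rectangle could therefore score an attached chain as released and lead her to reject a usable wash.

She should split each incubated mixture, digest one part with RNase A, and load it next to the untreated part. The digested lanes mark where free chain really runs, and they should form a flat row. A band that dips but remains above that row, then joins it on digestion, still carries tRNA. Its dip should not be attributed to release, cleavage or unfolding. An uneven digested row calls for checks on digestion, proteases and the gel itself. She can then redraw each rectangle and calculate retention as attached/(attached + free).

The shift has been documented for just one protein system, so she must establish its extent in yeast samples herself. She should also test ribosome integrity separately, for example by sedimentation, since peptidyl-tRNA can outlast the ribosome that held it.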